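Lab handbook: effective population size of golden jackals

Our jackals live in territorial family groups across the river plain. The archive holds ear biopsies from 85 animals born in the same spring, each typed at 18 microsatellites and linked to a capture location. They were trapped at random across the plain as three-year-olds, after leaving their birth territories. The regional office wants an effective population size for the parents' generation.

1. Start with the usual choice, COLONY's full-likelihood analysis of everyone, because sibling frequency in a random cohort sample reflects effective size.
2. Confirm who was sampled. Dense samples containing undispersed young need kin thinning at territory scale, and wider thinning can depress the estimate. These jackals were caught randomly after dispersal, so that surplus of family members is absent.
3. Keep all 85 and run the analysis with the appropriate mating system, since their sibships are the signal.
4. Report the estimate with its confidence interval to show its precision.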